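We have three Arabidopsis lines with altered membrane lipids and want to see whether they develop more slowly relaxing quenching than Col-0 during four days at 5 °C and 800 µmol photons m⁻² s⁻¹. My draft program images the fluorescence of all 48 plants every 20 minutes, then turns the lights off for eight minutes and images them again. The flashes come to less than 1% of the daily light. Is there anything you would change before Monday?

Yes, stretch the cycle to 60 minutes and cut the darkness to two. The photon total is misleading, because measuring chilled plants more than hourly can inhibit them considerably and might inflate the very quenching you are studying. Long dark breaks can add stress too. Take Fm″ after the two minutes and use predawn Fm to get slow NPQ = Fm/Fm″ − 1.

Support for these limits is only preliminary, so spare some matched plants all daytime measurements. Compare predawn Fv/Fm daily and one final ΦPSII, and lengthen the cycle if the imaged plants score lower.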